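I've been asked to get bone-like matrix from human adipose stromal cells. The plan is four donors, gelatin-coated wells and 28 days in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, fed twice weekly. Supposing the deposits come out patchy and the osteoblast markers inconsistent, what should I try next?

My instinct would be to double the supplement, but that assumes an already forceful setting is still too weak. Past the peak, extra force mostly feeds unwanted processes. I remember that oversonicating bacteria gives a poorer protein-making extract, possibly by releasing interfering material.

My equivalent of sonication energy is free phosphate. With marrow cells, its release from β-glycerophosphate depends on donor, culture age and feeding. It shifts markers itself, and too much degrades the mineral. Doubling could give me darker wells and a false sense of success. For adipose cells that's only a suspicion, and even the marrow reports are mixed.

I'll check by substituting sodium phosphate at pH 7.4, starting at 3 mM and titrating around it, alongside the original medium. Spent-medium assays should tell me whether exposure is steadier, and induced wells without added phosphate will anchor the RNA. Then I'll measure calcium and phosphate colorimetrically in acid extracts. If the molar ratio falls well below 1.63, I'll suspect precipitation, however convincing the infrared spectrum.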